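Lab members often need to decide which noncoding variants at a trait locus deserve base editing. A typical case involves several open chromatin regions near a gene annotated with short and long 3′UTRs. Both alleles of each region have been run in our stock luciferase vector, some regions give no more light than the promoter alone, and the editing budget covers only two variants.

Retest the silent regions with the gene's own proximal polyadenylation site before discarding their variants. The stock SV40 site is so efficient that it conceals improved cleavage.

1. Map the proximal site. Usage below roughly 30% in most cell types suggests a weak site with room to improve.
2. Using the native promoter, build SV40 reporters lacking and containing each allele (A, B), and proximal-site counterparts (C, D). Replace SV40 entirely with about 100 base pairs spanning the processing elements, since longer inserts can alter stability.
3. Transfect equimolar amounts and normalize. B/A reflects transcription and (D/B)/(C/A) reflects processing. Compare D/C too, because falling B can exaggerate processing.
4. Confirm reduced read-through by qPCR, using linearized plasmids and DNase-treated, random-primed RNA. Exclude changed stability or start sites, which also affect output.
5. Perturb promising regions in resting and stimulated cells. Measure isoforms alongside total mRNA, because totals can miss a switch.

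This mechanism has been shown for very few enhancers, so let these checks determine which variants you edit.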